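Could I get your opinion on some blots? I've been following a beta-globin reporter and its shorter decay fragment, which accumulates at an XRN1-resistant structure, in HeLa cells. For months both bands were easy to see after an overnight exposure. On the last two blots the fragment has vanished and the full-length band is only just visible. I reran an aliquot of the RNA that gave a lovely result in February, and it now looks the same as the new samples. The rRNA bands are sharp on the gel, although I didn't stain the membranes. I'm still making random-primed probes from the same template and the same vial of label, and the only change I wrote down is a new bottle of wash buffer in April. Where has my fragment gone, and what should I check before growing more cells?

Your label has most likely decayed, assuming it is phosphorus-32. With a 14.3-day half-life, only about 5% remains after two months, and the weaker band disappears first. The February RNA failing too points to detection, so your fragment is probably still there.

Check the vial's reference date and order fresh label. Meanwhile, stain a recent membrane with methylene blue. Weak or patchy rRNA means transfer needs fixing. Also check the April buffer, since too little salt strips probe. Typical washes are 2× SSC followed by 0.1 to 0.5× SSC, both with 0.1% SDS.

Then measure incorporation into a fresh probe and rehybridize the membrane carrying the February RNA, using homemade washes. Include a spot of denatured template as a hybridization control. You shouldn't need more cells yet.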